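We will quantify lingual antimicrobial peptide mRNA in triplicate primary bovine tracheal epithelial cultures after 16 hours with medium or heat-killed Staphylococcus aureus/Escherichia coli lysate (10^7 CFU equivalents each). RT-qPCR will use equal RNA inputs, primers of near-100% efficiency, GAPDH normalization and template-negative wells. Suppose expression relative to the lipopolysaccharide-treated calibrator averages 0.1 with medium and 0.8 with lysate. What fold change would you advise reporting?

Report an eightfold increase in lingual antimicrobial peptide mRNA with lysate relative to medium, since 0.8/0.1 = 8. Both values share the lipopolysaccharide calibrator, so it cancels, and near-100% primer efficiency supports the usual ΔΔCt calculation.

Could the lysate have shifted GAPDH instead? To create this result, GAPDH would have to fall eightfold, appearing three cycles later despite equal RNA inputs. That is implausible in viable cultures and would be obvious in the raw Ct values. Bacterial stimulation usually changes GAPDH modestly, if at all, and any rise would understate the induction. Give the eightfold figure with a confidence interval calculated from the triplicate ΔCt values.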